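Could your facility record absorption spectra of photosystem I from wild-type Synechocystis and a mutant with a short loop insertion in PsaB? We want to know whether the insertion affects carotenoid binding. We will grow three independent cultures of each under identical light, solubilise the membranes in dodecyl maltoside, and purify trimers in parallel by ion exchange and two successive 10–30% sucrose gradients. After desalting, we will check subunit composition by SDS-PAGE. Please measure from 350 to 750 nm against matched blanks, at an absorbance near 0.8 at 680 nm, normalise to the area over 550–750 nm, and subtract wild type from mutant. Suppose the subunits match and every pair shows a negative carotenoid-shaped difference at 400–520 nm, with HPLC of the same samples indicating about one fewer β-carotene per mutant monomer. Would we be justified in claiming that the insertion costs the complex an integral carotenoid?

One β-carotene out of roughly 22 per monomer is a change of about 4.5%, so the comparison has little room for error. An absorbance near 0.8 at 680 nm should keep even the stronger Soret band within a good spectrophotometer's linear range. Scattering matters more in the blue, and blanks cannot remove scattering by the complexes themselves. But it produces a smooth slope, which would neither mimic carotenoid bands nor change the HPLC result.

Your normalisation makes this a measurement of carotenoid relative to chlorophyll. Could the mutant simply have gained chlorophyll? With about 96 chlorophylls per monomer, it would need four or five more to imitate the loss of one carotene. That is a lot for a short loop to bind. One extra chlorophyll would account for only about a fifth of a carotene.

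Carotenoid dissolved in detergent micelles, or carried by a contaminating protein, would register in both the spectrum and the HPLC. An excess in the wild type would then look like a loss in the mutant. Three parallel preparations would not expose that if the excess were a consistent property of the strain, and a protein gel cannot see pigment. So everything depends on whether two gradients remove it all. Limited experimental evidence indicates that they sometimes do not, and that a difference of about this size can vanish on a further gradient. Nothing in your protocol would predict this, and how often it happens is unknown.

We can record the spectra, but I would hold the claim until the difference has survived more purification. Keep back most of each sample, reduce any remaining sucrose enough to load it, and run wild type and mutant side by side on fresh 10–30% gradients in about 0.05% dodecyl maltoside. Harsher detergent could strip the very pigments you want to count. We will then measure the trimer bands under the same conditions and compare the subtractions before and after.

A carotenoid signal that fades while the chlorophyll region holds steady points to carryover. Only if it persists at the same size, with HPLC of the repurified material agreeing, would I attribute it to an integral β-carotene.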